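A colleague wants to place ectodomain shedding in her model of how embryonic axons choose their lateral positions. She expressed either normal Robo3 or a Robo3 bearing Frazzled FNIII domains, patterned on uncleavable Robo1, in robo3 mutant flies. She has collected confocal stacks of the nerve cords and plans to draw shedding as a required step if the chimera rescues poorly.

Poor rescue would not justify that step. In cultured cells, this chimera is cleaved normally but loses detectable binding to RPTP69d, which promotes Robo3 surface presentation. Its behavior in flies is unestablished, so failure could simply reflect less surface receptor. She should map Robo3's cut using dual-tagged protein and make small changes there. Rescue becomes informative with a variant that shows reduced cleavage, binds Slit and RPTP69d, and still gains surface expression from RPTP69d. She should then confirm its resistance in neural tissue.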